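Targeted mass spectrometry identifies peptides by smashing them into recognisable fragments. I read that a peptide with more charges than basic residues can do best at about half the default collision energy, probably because a loosely held proton eases breakage. At the default it looks needlessly faint. So a weak signal can reflect how poorly a common setting suits the thing being tested.

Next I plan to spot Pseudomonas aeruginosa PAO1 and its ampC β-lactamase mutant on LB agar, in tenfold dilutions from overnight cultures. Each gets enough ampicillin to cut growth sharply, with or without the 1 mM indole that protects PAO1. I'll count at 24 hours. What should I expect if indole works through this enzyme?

I'd expect no protection in the mutant, but I could see that even if the enzyme is dispensable. My mutant is the unusual peptide, and 1 mM is the default energy. If its best dose lies elsewhere, I'll underrate its response and overrate the gene. Unlike the peptide chemists, I have no counting rule to suggest a direction, so I must look both ways.

A mutant can keep its protection at a different indole concentration. I'll therefore test both strains at 0, 0.1, 0.25, 0.5 and 1 mM, separately enclosed, with and without ampicillin. If the mutant stays unprotected, I'll try 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses. Only a flat curve that complementation restores would support a requirement.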